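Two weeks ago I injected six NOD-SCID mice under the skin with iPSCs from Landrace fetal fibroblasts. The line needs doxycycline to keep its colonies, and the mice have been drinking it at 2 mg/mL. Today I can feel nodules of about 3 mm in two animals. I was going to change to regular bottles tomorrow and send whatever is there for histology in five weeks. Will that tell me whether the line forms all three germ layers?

You could wrongly conclude that the line cannot form teratomas. Such grafts can remain transgene-dependent and lose about half their diameter within a week of withdrawal.

Continue doxycycline until each tumor nears 10 mm, roughly seven weeks after injection, within humane limits. Then give plain water, measure daily and harvest seven days later, or sooner if the diameter halves or reaches 5 mm. Staining can already reveal all three germ layers then, but confirm that the cells are porcine. These timings have limited support, so let your measurements guide you.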